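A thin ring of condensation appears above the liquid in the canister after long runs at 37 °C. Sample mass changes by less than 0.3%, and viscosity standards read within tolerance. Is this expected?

Yes, that is expected. A little water evaporates from the warm sample and condenses on the upper wall, which is cooler than the heated part of the canister. With mass changing by less than 0.3% and standards within tolerance, there is nothing to correct, so carry on as you are.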